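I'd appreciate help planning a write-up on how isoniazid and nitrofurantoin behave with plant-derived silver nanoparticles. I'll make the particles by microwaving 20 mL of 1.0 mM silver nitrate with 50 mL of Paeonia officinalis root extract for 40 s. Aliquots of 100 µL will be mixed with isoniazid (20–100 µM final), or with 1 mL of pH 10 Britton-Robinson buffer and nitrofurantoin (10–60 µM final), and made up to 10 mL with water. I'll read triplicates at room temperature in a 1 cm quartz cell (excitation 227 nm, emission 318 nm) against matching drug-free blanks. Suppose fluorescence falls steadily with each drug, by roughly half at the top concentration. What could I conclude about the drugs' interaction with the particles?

Consider what a drug molecule experiences in your flask. After dilution there is only about 3 µM total silver, gathered into far fewer particles, against up to 60 or 100 µM drug. A few molecules may adsorb, but most drift freely while they wait to be read. Isoniazid stays largely neutral, while nitrofurantoin at pH 10 immediately becomes an anion, probably repelled by the negatively charged plant coating. It can slowly degrade in alkali, but that should be minor with prompt reading.

Then the shutter opens, and each molecule sits in a 227 nm beam that it absorbs well, whether or not it has ever met a particle. Taking rough absorptivities of 4,000–5,000 M⁻¹ cm⁻¹ for isoniazid and 10,000 for nitrofurantoin, your top concentrations give absorbances of about 0.4–0.5 and 0.6. Nitrofurantoin also intercepts outgoing 318 nm light, adding perhaps 0.2–0.3. Your drug-free blanks experience none of this.

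In a 1 cm cell, the fraction of signal surviving is approximately 10^(−(A227 + A318)/2). That leaves roughly 60% with isoniazid and 40% with nitrofurantoin, so this inner filter effect alone is about the size of your whole decrease. It can even give a convincing Stern–Volmer plot.

You therefore couldn't conclude that either drug interacts with the particles. The likeliest explanation is that the dissolved drugs absorb the light, although some binding isn't excluded. Measure each mixture's absorbance at both wavelengths and multiply its fluorescence by 10^((A227 + A318)/2), ideally checking in a short-path cell. I expect most of the quenching to disappear. Run extract without silver too, since plant compounds may be the actual emitters. Unless a clear residual survives correction, report a concentration-dependent attenuation consistent with inner filtering, and leave out binding constants and static or dynamic quenching assignments.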